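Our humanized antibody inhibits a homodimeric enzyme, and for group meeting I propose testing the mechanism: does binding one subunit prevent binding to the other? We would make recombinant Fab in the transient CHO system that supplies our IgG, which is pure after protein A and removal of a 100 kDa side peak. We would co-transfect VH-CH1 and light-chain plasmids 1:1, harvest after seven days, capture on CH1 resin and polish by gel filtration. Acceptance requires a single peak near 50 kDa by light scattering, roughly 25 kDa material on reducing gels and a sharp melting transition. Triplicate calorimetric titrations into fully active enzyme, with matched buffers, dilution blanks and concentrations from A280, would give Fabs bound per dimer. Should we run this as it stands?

I need to distinguish one Fab per dimer from two, so the answer depends on both active concentrations. The enzyme is fully active, buffer matching and blanks cover stray heats, and extinction coefficients should not be wrong by twofold. That leaves whether everything absorbing at 280 nm in the syringe is Fab.

Light-chain dimers are the familiar contaminant, but they lack CH1 and should flow through the resin. VH-CH1 dimers would be captured. Normally I would discount them, because unpaired CH1 is retained in the ER until light chain arrives. But our IgG has a 100 kDa side peak that binds protein A, which fits two heavy chains without light chains. I haven't established its identity, but it suggests that this heavy chain can escape alone.

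If so, the Fab construct could yield a VH-CH1 homodimer of about 50 kDa. It would co-elute on gel filtration, give roughly 25 kDa chains on reduction and could melt sharply. The size difference that lets us clean up the IgG would be gone, and every acceptance test could pass.

That dimer probably wouldn't bind the enzyme. If it made up half the protein, a true stoichiometry of one would read as two, and I would wrongly reject the mechanism. Even a quarter would give 1.3. Triplicates would simply reproduce the error.

Extra light-chain plasmid might reduce the problem, but selecting for both chains should remove it. I won't run this as it stands. I'll add a light-chain affinity step, kappa or lambda as appropriate, after CH1 capture, and confirm the heavy–light heterodimer by non-reduced intact mass spectrometry before titrating.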